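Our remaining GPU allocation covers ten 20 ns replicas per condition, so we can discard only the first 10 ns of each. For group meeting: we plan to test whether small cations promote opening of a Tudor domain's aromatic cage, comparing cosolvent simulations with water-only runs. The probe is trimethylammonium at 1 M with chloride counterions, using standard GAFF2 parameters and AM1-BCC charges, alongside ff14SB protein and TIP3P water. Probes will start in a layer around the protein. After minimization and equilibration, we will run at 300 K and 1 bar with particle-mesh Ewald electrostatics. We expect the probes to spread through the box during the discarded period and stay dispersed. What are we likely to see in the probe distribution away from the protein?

I first need to know whether 10 ns can erase the starting layer. An ion this small should diffuse at roughly 1 nm²/ns, giving a root-mean-square displacement of √(6Dt), or about 8 nm. The box size isn't given, but a Tudor domain might sit in one 6 to 7 nm across, so probes need to move only 2 to 3 nm. Even with threefold slower diffusion in concentrated salt, that takes just a few nanoseconds.

Could the protein soak them up? At 1 M there are 0.6 probes per nm³, or roughly 120 to 200 in such a box. The cage holds about one, and acidic patches might retain another ten or twenty. That would lower the bulk concentration modestly while leaving most probes free.

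Next I consider clustering, since the mean spacing is only 1.2 nm and hydrophobic cosolvents can separate at this concentration. But each probe has just three methyl groups and a full positive charge. I estimate that a methyl contact is worth around kT, too little to hold a cluster together against repulsion and mixing entropy.

Screening is strong, with a nominal Debye length of 0.3 nm, and chloride can accept the N–H hydrogen bond, so I do expect ion pairs. The force field could exaggerate these. Still, one donor per cation cannot build an extended hydrogen-bonded network, about fifty waters per ion pair compete for those contacts, and the real salt remains soluble far above 1 M. Somewhat excessive pairing would not produce a separate phase.

Away from the protein, I therefore expect an essentially uniform time-averaged density near 1 M, with fleeting probe contacts and chloride pairs but no persistent aggregates or remnant of the starting layer. I would run the ten replicas per condition as planned and discard the first 10 ns.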